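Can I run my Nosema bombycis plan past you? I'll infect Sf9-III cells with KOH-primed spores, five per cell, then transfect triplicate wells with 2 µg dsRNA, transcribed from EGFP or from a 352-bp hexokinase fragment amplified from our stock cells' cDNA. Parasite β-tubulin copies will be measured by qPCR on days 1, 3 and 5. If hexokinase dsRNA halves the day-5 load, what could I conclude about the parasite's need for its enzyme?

You couldn't conclude anything about the parasite's need for its own hexokinase, because as described your dsRNA targets the host's enzyme.

What stops me is the template. Your stock cells are Sf9-III, so assuming they're uninfected, their cDNA contains Spodoptera transcripts and no Nosema ones. Could a moth fragment silence the parasite gene anyway? That would take near-identical stretches of about 21 nucleotides, which are unlikely between such divergent insect and microsporidian genes. Meanwhile, it matches the host transcript perfectly, and you're delivering it straight into host cytoplasm.

Would host knockdown be enough to halve the load? Quite plausibly. Microsporidia draw ATP and metabolites from their host, and five days of reduced glycolysis could leave fewer cells, each less able to support parasites. Either would lower β-tubulin copies per well. The EGFP control covers transfection stress and general responses to dsRNA, but it leaves host hexokinase intact. So a halving would suggest that parasite growth depends on host hexokinase, perhaps just through host cell number or health.

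I'd sequence the 352-bp product first. If it's Spodoptera, remake it from N. bombycis spore DNA or infected-cell cDNA with parasite-specific primers, choosing a region without close host matches. If it's Nosema, check your stock for infection. Then measure both species' hexokinase transcripts, along with host number and viability. A lower load with selective parasite knockdown, repeated with a second non-overlapping dsRNA, would support a role for the parasite's enzyme in proliferation.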